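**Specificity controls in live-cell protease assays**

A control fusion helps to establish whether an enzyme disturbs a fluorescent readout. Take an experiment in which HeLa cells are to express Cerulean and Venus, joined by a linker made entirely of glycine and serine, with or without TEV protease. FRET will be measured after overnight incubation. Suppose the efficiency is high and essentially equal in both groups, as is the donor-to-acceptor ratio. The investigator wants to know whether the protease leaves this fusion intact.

Persistent FRET needs care when a reporter contains a TEV site and is meant to be cut. In cultured human cells, a canonical site just before the acceptor is only partly cleaved overnight, so substantial FRET survives alongside active protease. Such reporters should keep glycine immediately after the cut and carry FLAG directly behind it, which gives nearly complete cleavage.

The fusion in this example has only glycine and serine in its linker and therefore has no TEV recognition site. Questions of access to a site, or of the residues flanking it, do not arise. The molecule is meant to stay whole, and the ordinary interpretation applies.

The analysis follows the standard course. Subtract background, apply the three-cube calibration, and calculate FRET efficiency and donor-to-acceptor ratio for each cell. Then compare the groups across independent transfections. Separation of the fluorophores would lower the efficiency, while selective loss of either would shift the ratio.

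With both quantities unchanged, the investigator should report that the fusion remains intact during protease expression and use it, unmodified, as the uncleavable control.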